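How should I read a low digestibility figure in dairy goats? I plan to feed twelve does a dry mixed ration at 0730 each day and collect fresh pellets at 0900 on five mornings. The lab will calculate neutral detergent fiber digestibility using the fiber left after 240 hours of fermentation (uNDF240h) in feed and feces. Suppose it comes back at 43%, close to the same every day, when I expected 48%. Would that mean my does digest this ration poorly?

Not on that evidence alone. In dairy cows fed a dry mixed ration once each morning, fecal uNDF240h can cycle daily, and samples taken 0–4 hours after feeding can understate fiber and protein digestibility. For goats, that is a risk to check. Five matching mornings cannot exclude it, because a bias tied to the hour would repeat every day, however many does you sampled.

Take four to six does and stagger collections over three days to cover every 3-hour slot. For each doe, make an all-day composite and a separate pool of 0900 samples. Using dry matter concentrations, calculate both results:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal fiber / diet fiber)].

If the differences are small and mixed in sign, keep 0900. Otherwise, use composites or test another hour. About 8 hours after feeding is the provisional single-visit choice in cows, so it would need the same check in your does. Leave the ration alone until you have the all-day figure.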